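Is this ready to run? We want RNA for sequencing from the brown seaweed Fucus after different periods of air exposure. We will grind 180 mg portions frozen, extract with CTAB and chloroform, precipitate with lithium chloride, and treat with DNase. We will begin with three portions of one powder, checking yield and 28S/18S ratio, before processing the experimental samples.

Genomic DNA carry-over is what most people would query, and your DNase step covers it. Less obviously, you have a slow purification paired with a slimy tissue, a pairing often made from habit. Where there is little interference to remove, all that handling probably loses RNA for no return. Thus agar-producing reds give about four or more times as much with quick guanidine lysis and a silica column.

Fucus, though, is a brown, and browns are where CTAB has its advantage. Their abundant phenolics and viscous alginate probably defeat columns, so the longer procedure is doing necessary work. You can reasonably expect several micrograms per portion. Your chloroform extraction needs no phenol, and the triplicate start is the normal one for any new species. Run the CTAB and lithium chloride protocol as written.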